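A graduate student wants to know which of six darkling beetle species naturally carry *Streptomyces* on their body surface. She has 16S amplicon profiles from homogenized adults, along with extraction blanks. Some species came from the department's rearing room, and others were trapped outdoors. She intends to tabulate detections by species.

Score surface carriage from beetles preserved at capture, with cuticle and gut sequenced separately. This follows from the routes by which DNA reaches the tube:

Detected DNA = native surface bacteria + internal bacteria + bacteria gained in captivity + processing contaminants.

Only the first term answers her question. Blanks reveal the last term alone, because the middle two really live in or on the animal and can yield abundant reads. Preservation at capture removes the third term. Dissection separates out the second, which sequence matching cannot do when gut and surface relatives share a 16S cluster.

The scoring rules follow. Consistently positive field cuticles from several independent sites mean present. Adequately sampled negative ones mean absent, whatever reared beetles carry. Reared or homogenized specimens alone leave the sum unresolved, so all six species are currently unknown.

At prevalence p, n independent samples are all negative with probability (1 − p)^n, assuming reliable detection. Setting this to 0.05 gives the 95% upper bound, p = 1 − 0.05^(1/n).

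Both middle terms occur in fungus-farming ants. Their size in these beetles needs checking, by comparing tissues and by sampling the same stocks before and after rearing.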